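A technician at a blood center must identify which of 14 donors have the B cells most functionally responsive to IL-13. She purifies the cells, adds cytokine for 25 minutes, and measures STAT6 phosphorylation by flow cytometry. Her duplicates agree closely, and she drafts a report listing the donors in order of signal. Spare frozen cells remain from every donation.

**Question 1. Why might her order be wrong despite the close duplicates?**

Duplicates show only that the early signal is repeatable. A truncated IL-13Rα1 isoform, expressed unequally among people, allows STAT6 to be phosphorylated while dampening subsequent gene expression. Someone near the top could therefore have barely responsive cells.

**Question 2. What should determine the order instead?**

She should use a downstream output such as CD23. She cultures each donor's B cells for about 24 hours in two wells, one containing 20 ng/mL IL-13 and one containing none. The ranking value is the stimulated well's percentage of CD23-positive live B cells less the control well's. The control must spend equally long in culture, because CD23 fades after isolation.

**Question 3. What are her phosphorylation data still good for?**

They help explain low values. Bright pSTAT6 without a CD23 rise suggests a block after phosphorylation, while two weak readouts may mean damaged cells. Evidence across donors remains slim, so she should graph one readout against the other and retest surprising cases from spare vials.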